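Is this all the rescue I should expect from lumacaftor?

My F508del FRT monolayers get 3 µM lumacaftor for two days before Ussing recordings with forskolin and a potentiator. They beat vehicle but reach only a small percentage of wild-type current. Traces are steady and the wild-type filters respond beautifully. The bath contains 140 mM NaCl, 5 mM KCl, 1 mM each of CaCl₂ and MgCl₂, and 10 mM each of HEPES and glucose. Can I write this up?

Low rescue beside excellent controls can come from a bath without phosphate, like yours. Expect corrected FRT current to be roughly fourfold lower in it. Wild-type current is spared, so your percentage inherits the whole loss.

Rerun all three groups with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ on both sides, cutting KCl to 0.1 mM and setting pH 7.4 at 37°C. Keep apical sodium, without which phosphate won't help. The size of the effect rests on limited evidence, so measure it with parallel phosphate-free filters instead of multiplying your old numbers.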